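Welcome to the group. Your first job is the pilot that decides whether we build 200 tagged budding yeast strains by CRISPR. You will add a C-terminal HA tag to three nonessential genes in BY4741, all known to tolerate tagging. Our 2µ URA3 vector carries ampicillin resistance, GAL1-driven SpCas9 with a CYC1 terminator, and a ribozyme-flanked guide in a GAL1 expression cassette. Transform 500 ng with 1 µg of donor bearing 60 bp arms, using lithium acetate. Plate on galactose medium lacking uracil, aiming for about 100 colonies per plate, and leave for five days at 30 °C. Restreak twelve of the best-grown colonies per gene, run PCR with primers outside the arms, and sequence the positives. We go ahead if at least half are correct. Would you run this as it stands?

Not quite. The genes tolerate tags, 60 bp arms are ample in yeast, and primers outside the arms won't mistake leftover donor for an integration. Recutting would matter if the edit left the target intact, but that is routine donor design. The switch to galactose delays growth, which five days should cover.

What gives me pause is the plasmid once it is inside the cell. It carries GAL1 sequence twice, and possibly the CYC1 terminator twice, depending on the guide cassette. We are putting it at high copy into an organism that we expect to recombine 60 bp arms. If those much longer repeats point the same way, recombination can loop out Cas9 or the guide while leaving URA3 and the origin. Medium lacking uracil would keep that product quite happily.

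Now those cells land on galactose. One with an intact plasmid has to bear strong Cas9 expression, arrest at the break and repair it. One that inherits only deleted plasmids can escape cutting and start growing sooner. So the best-grown colonies could be enriched for unedited escapers, with the correct ones among the smaller colonies. Restreaking would preserve that bias, and the locus PCR would just show wild-type bands. We could then abandon 200 strains because of how we picked. I can't tell you how often this will happen, so I wouldn't rebuild the vector yet.

I would keep the transformation and plating, but restreak twelve large and twelve small colonies per gene and score the classes separately. I would also run a PCR across the predicted deletion junction on a few unedited colonies, to see whether the plasmid explains them. Go ahead if one size class is at least half correct across the genes, and make that class the picking rule. I'm confident this is the fairer test, though only moderately sure that size will matter.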